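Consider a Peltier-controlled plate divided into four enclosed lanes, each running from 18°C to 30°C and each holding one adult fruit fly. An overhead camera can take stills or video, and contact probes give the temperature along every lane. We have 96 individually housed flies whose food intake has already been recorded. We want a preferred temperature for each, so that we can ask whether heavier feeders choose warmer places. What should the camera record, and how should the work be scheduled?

The design follows from how a reading arises.

First, a released fly explores and then settles. Write its reading after t minutes, at time of day h, as

y = P + D(h) + S(t) + e,

where P is its own preference, D is the shared daily shift, S is the bias from not yet having settled, and e is scatter.

Second, waiting serves to shrink S. For a solitary fly, S is already small at about three minutes. Continuing to 10 or 20 minutes changes little, and a video track is unnecessary for locating the settled position. The familiar 20–30 minutes belongs to flies tested in groups.

Third, waiting has a cost in D, because preference climbs through the light period. With N flies, L lanes and handling time c per round, the session lasts

W = (N/L) × (t + c).

Our 96 flies require 24 rounds. If reloading takes two minutes, t = 25 gives nearly eleven hours, while t = 3 gives two. The long trial therefore leaves S about the same while greatly widening the spread of D, so late flies appear to be warmth lovers. Keeping long trials within two hours would instead take six days.

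Hence we choose the shortest t at which S is negligible:

1. Equilibrate the plate for about ten minutes under steady light, and calibrate position against temperature.
2. Fix a two-hour mid-afternoon window, and randomize the order of the flies.
3. Load one fly per lane and leave them undisturbed for three minutes.
4. Take one still, and convert each position to a temperature.
5. Unload, check the probes and repeat.

The assumption about S rests on limited evidence and may depend on lane geometry. Test it beforehand with about a dozen spare flies at each of 3, 10 and 20 minutes, matched for time of day. Increase t only if the drift is appreciable beside the differences you seek.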